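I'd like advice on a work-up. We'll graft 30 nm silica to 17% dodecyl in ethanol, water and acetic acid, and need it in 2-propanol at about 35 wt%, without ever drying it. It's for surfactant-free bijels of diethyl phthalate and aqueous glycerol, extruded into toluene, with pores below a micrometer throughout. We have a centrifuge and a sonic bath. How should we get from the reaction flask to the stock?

The familiar danger is forming hard aggregates on drying, which you avoid by keeping the particles wet.

Think instead about the handover from water to an organic solvent. The last aqueous conditions can set a surface's charge in a way that persists afterward. Any work-up therefore chooses that state, whether or not you meant to choose it.

The natural route, three water washes followed by alcohol, chooses about pH 3 because of your catalyst. Particles prepared so tend to give coarse pores, and you could waste weeks altering the silane dose. At 13% grafting, going from pH 3 to 8 refines the domains roughly tenfold. You couldn't deduce that from contact angles, which scarcely move, or from electrostatic barriers, which suggest the reverse. The explanation is still open.

So set the pH to 7–8 in water before you transfer. Centrifuge and redisperse in water three times, then stir in 0.1 M NaOH until the reading settles at 7, the best starting point for 17% grafting. Go slowly, because silica dissolves beyond pH 10. Next, centrifuge and redisperse twice in 2-propanol, ending at your 35 wt%.

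Check that the stock is still near 30 nm in size, and cast at 16 wt% particles. Image the core as well as the rim. If either is coarse, cast a small grid of pH 7 and 8 against 13% and 17% grafting, treating the two as separate controls.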